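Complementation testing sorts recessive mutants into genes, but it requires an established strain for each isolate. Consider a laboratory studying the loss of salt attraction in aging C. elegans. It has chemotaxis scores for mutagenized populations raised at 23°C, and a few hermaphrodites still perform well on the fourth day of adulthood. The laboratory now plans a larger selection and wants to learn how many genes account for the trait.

Such scores come from animals that have already spent several days laying eggs and have nearly emptied their sperm stores. Any mutant that then fails to breed drops out of the gene count. Adding males is the obvious remedy, but recovery can be better when mating follows an early, temporary treatment with FUdR, despite that drug's usual role in preventing progeny.

Grow synchronized F2 eggs on seeded NGM for 48 hours, expose the animals to 25 µM FUdR for 24 hours, and wash them onto seeded, drug-free plates. The whole population must be treated, since the best performers are not yet known. Select at 144 hours without sodium azide, and cross the chosen worms to unmutagenized Day 1 males. Repeat with their F2 until the population clearly surpasses wild type of the same age, then isolate 8 to 16 individuals and retest their lines.

This practice rests on limited evidence, and no benefit is established for longer exposure or later mating. Size the screen by first counting offspring from treated and untreated wild type, both mated and unmated.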